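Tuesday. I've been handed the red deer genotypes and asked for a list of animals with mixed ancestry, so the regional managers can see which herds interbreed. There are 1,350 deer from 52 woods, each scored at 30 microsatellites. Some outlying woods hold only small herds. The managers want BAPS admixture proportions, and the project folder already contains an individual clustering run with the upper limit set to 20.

Admixture estimates depend on the source clusters, so I need those right first. That limit also made the starting partition coarse, and reruns could keep swallowing small, similar herds. I'll cluster whole woods and note the best log marginal likelihood. With the same deer, loci and model, an individual search scoring lower has demonstrably missed something better. I'll push the limit into the hundreds, trying 100, 300, 500 and 800 with replicates, until the score equals or passes the woods' score and levels off. Only the winning partition goes into admixture.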